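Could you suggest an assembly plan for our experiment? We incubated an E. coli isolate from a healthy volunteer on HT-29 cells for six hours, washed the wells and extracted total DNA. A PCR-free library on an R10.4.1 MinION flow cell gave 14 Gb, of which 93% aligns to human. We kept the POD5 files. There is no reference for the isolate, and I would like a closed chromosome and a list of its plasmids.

Your reads come from native molecules, so their signal records methylation as well as bases. E. coli DNA normally carries 6-methyladenine at Dam sites, and human DNA does not. That matters because your unaligned 7% may be largely human repeats and poor reads, which can yield bogus plasmids and a knotted graph.

1. Rebasecall the POD5 files with an R10.4.1 6-methyladenine model, retaining the MM and ML tags.
2. Map to T2T-CHM13, including mitochondria, and save the hits as controls.
3. Within each read, call Dam sites methylated above probability 0.8 and unmethylated below 0.2.
4. Select unmapped reads with three or more calls, at least half methylated. Tune this initial guess so that hardly any controls pass. This selection is the step that matters most.
5. Calculate depth as selected bases over 5 Mb, then assemble.
6. Verify that dam is present and that every plasmid is methylated and unlike human repeats. Pursue missing small plasmids through the rejected reads and PCR.

Support for this is slim and comes from R9 pores, so your gain may be smaller. Assemble all unmapped reads and a size-matched random sample for comparison.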